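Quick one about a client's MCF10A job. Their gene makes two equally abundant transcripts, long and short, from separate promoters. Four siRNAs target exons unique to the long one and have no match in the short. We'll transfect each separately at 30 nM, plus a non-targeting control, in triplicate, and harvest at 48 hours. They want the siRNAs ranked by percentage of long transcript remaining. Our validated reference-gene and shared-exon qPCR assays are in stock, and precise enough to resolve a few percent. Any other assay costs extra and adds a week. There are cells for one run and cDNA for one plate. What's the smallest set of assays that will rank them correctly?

With equal starting abundance, the shared-exon signal is the average of the two transcripts' remaining percentages. If the short one stays put, 80% knockdown of the long reads as 60% total remaining, and you can convert back. That doubles the measurement error, which your precision could tolerate for reasonably separated siRNAs.

The calculation depends, though, on the short transcript behaving the same way under all four treatments. Having no sequence match rules out intended cleavage, and human cells do not appreciably spread silencing along a transcript. Feedback on the short promoter is possible, but if it simply tracked loss of the long product, it would usually compress the differences while preserving their order.

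Effects peculiar to each siRNA are harder to dismiss. At 30 nM, each seed can repress its own set of unintended targets, potentially including regulators of the separate short promoter. Suppose one siRNA leaves 15% of the long transcript and raises the short by 20%, while another leaves 30% and does nothing else. They read as 67.5% and 65%, so the better one loses. Triplicates would reproduce that error, and the non-targeting control has a different seed, so cannot reveal it. Working siRNAs often lie this close together, and you would have no cDNA left to check.

Measuring the long transcript directly removes that assumption and makes the shared assay unnecessary. Fifteen samples with two assays in technical duplicate take 60 wells, leaving room for blanks and a dilution series.

Use two assays, your reference gene and a new long-specific assay, and accept the cost and extra week. Check the new assay's efficiency on the same plate. A shift in the short transcript is only a risk, but the shared assay could not expose it, and I am confident direct measurement gives the more dependable ranking.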